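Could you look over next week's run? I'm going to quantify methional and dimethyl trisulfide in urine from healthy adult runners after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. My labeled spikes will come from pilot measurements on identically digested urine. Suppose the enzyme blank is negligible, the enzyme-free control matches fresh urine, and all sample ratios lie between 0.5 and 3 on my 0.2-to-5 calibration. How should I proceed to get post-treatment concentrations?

Go ahead with the ordinary isotope-dilution calculation. Trouble arises when digests get spikes sized for fresh urine, because the treatment typically increases these two compounds by a factor of around ten to fifteen and carries them off the top of the curve. Your spikes will be based on digested urine, so they already allow for that, and the ratios you describe are all in range.

Read each analyte-to-standard amount ratio from the calibration, multiply by the amount of standard added, and divide by the urine volume. Report those values as your post-treatment concentrations.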